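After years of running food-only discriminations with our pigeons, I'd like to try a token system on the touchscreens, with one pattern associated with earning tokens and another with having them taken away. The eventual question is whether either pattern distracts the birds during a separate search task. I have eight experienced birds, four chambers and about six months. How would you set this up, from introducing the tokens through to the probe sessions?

I'd use an on-screen token counter and train the patterns as signals of gain or loss, with a third, neutral pattern as the comparison. Treat these numbers as starting points.

1. In weeks 1 to 4, have a peck produce a token and an exchange key convert it to 2 to 3 seconds of food. Build gradually to exchanging four to six at once.

2. In weeks 5 to 9, train search for one target among five distractors to 85% correct, then maintain it twice weekly.

3. In weeks 10 to 16, present the patterns individually, about 20 times each per session, followed by adding a token, removing one or no change. Counterbalance unfamiliar patterns, keep tokens available to lose, and fix exchange timing so loss doesn't also signal delay.

4. In weeks 17 and 18, check with choice trials that birds prefer gain to neutral and neutral to loss. Loss is likeliest to fail, so if needed make removal larger and more conspicuous.

5. In weeks 19 to 24, insert a pattern on about 25% of search trials, alternating probe and refresher days. Measure target latency and distractor pecks within each bird.

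Two daily squads will fit your chambers. Log peck coordinates throughout, because birds will probably peck the gain pattern, and you'll want to know whether slowing survives on trials without those pecks.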